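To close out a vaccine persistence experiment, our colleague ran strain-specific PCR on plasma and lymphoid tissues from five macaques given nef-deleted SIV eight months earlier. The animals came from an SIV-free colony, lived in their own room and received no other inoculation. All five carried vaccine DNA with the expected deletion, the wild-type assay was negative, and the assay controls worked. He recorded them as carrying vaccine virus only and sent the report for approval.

The report can be approved as written. Negative wild-type PCR needs further support when vaccinees have been challenged, because an infection may have been contained before sampling. Nef-specific lymph node T cells and tissue Nef staining can then reveal its traces.

These macaques received only the vaccine and were housed apart, so there was no challenge infection to contain. The deletion was also confirmed. Ordinary strain-specific PCR with working controls answers his question, and he needs neither additional Nef assays nor a separate category for controlled infection.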